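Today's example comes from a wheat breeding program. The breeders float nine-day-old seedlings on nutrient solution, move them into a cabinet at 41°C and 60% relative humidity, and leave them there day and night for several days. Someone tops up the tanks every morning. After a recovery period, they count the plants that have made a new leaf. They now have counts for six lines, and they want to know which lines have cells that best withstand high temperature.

Run every line again at two humidities, one moderate and one close to saturation, with temperature held equal. Why? A shoot dries out whenever it loses water faster than the roots deliver it, however full the tank is. Over several days that can kill, so your ranking may partly reward water retention. Young hydroponic rice can survive better in saturated air, even though evaporative cooling is suppressed. That evidence is narrow, so for wheat you must establish the direction yourselves.

Pilot a duration that leaves some plants alive and some dead. Then use about 50 seedlings per group in each of three independent runs, and score after about ten days of recovery.

Now look at the gaps between lines. If a lead shrinks in humid air, water loss is implicated. If some lead remains, that line is your candidate for cellular protection. Finally, follow leaf water content for at least 36 hours, and log leaf and solution temperatures. When plants in drier air are no hotter, yet dry out and die more often, dehydration probably outweighs cooling.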